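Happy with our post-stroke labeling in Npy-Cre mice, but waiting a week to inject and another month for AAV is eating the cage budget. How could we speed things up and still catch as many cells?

I would first cut the expression time from four weeks to three, keeping the vector and injection day unchanged. Many AAV reporters label most of their eventual cell bodies by two to three weeks, with extra time mainly adding brightness and axonal fill. Immunostaining the reporter may get you down to two.

Test that with three or four stroke mice each at 14 and 21 days, against your usual endpoint with identical staining. Compare cell counts at matched distances from the infarct, and take the earliest point where they level off. A pilot that small will only reveal large losses, so choose three weeks if it looks borderline.

For a bigger saving, try a self-complementary Cre-dependent AAV in the same capsid, which can give useful labeling in 7 to 14 days. The cassette must fit within about 2.2 kb, and a custom prep could cost more than the cages you save. Avoid simply raising the titer, which increases leak and toxicity.

Keep the week between stroke and injection if you can. Npy expression changes after injury, as does viral spread, so injecting earlier could label a different population even if the totals match. An Ai14 cross has a similar drawback, since it records past Cre expression, and it adds breeding cages.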